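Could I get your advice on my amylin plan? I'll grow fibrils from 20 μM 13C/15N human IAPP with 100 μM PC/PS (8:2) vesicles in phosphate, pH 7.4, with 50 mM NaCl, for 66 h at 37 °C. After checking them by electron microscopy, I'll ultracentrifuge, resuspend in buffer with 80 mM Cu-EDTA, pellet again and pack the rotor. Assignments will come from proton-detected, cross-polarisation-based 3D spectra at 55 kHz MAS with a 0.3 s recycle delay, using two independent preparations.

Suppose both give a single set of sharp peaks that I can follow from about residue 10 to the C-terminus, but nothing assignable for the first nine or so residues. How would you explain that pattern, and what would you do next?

Cross-polarisation spectra favour rigid, uniformly ordered residues. Motion weakens dipolar transfer, while static disorder spreads intensity into broad peaks, and either can remove a segment from a 3D assignment. The natural reading is therefore an ordered core with a poorly ordered N-terminus.

If that reading proved wrong despite good micrographs and matching preparations, the likeliest hidden step would be the Cu-EDTA addition, which follows microscopy and is common to both samples. The anionic chelate could associate with Lys1 and the free amino terminus and relax nearby nuclei, making an ordered segment invisible.

To explain the whole pattern, however, it would need to bind persistently enough to erase nine consecutive residues while leaving their neighbours sharp, including the cationic Arg11. EDTA holds copper very tightly at pH 7.4, leaving little for the peptide, and the survival of signals around His18, a favoured copper ligand, argues against metal transfer. The intact chelate mainly shortens proton T1, as intended. Some attenuation of exposed sites is plausible, but wholesale erasure is unlikely.

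The sequence offers a better explanation. The Cys2–Cys7 disulfide closes a loop that cannot form a regular extended β-strand, so this segment readily stays outside the cross-β stack. Variable contacts with the PS-containing membrane could add to its heterogeneity. A boundary near residue 10 fits well.

The pattern is best explained by one dominant, reproducible fibril conformation, ordered from about residue 10 to Tyr37, with a mobile or heterogeneous N-terminus. The next experiment is an INEPT-based proton–carbon spectrum on the same rotor, with a longer recycle delay. N-terminal Lys, Thr and Ala signals near random-coil positions would show fast motion. Their absence would suggest intermediate motion or static disorder, which cross-polarisation spectra at different temperatures can help distinguish. Meanwhile, the assigned shifts can be used to locate the core's strands, followed by long-range restraints to establish the fold.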